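Dear colleague,

A blank in a table of genome sequences marks a position that couldn't be read confidently. It is tempting to drop every position with more than a few blanks. Yet blanks gather where genomes differ, so the tidied table loses much of its real variation and understates diversity.

Chemists meet something similar when they trap metal-bearing organic matter from rivers on a cartridge. At the water's natural pH, most of those molecules are charged and flow straight through, leaving a small, selective extract. In each case, the chance of being kept depends on the nature of the thing studied.

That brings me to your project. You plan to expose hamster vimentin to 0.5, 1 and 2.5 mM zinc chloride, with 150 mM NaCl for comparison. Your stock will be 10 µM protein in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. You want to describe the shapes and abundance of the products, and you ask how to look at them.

You will naturally think of negative staining, but consider how much is thrown away in making a grid. Only structures that attach and withstand rinsing get counted. The grid is your cartridge, and the blotting paper receives your dropped positions. Zinc happens to assemble vimentin into very large bundles, yet grids show just a little irregular material, even after fixation. The bundles are probably lost in preparation, though that is untested. You would report feeble assembly where there are long fibres.

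The geneticist can relax a filter and the chemist can add acid, but I know of no proven adjustment for these grids. So assemble directly on glass, mixing 5 µL of stock with 5 µL of zinc at twice each final concentration. After 15 minutes under a coverslip, with no washing or drying, image by differential interference contrast alongside a protein-free control. Repeat with one fifth of the vimentin FITC-labelled, and check that the fibres fluoresce. Use electron microscopy for the NaCl filaments, which are too fine to resolve on the slide.

With best wishes for the work.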